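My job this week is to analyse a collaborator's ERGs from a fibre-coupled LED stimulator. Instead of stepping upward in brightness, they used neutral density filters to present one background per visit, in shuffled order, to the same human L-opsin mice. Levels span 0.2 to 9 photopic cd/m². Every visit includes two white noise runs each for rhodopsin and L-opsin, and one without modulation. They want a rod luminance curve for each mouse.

Joining up automatically picked peaks would splice two kinds of response into one curve, and I might blame the kink on variation between visits. Filters and shuffling do not remove the underlying issue. From around 2.5 cd/m² upward, rhodopsin modulation can produce something close to a full cone response with the opposite sign.

First I must get the pigment excitation sequences for cross-correlation, since a counterphase LED would mislead me about polarity. Then I can ask whether each rhodopsin trace stands above that visit's noise, and whether it resembles the mouse's dimmest response or that visit's L-opsin response negated. I want r with its sign here, because r² cannot distinguish upright from inverted.

Visits with an ordinary rod waveform will supply the amplitudes and latencies. Those showing an early peak and a trough around 40 ms will appear beside the curves as unaltered traces, with no zero placeholders.

Not every lab finds the same pattern. I will check it mouse by mouse, and distrust any visit whose paired runs disagree.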